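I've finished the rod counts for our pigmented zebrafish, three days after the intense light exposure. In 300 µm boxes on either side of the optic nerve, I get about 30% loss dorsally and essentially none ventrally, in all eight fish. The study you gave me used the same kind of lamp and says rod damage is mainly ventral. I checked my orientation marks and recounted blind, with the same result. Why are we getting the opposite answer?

Your counts are probably right, and the likeliest explanation is a different dividing line. The optic nerve lies well within the ventral half. Diffuse intense light damages rods in a narrow horizontal band, which can sit dorsal to the nerve yet mostly ventral to the retina's midpoint. Your dorsal box would then be counting ventral damage.

I'd check these in order:

1. Remeasure your existing sections. Trace the retinal arc from margin to margin and divide it at half its length. Mark the lesion borders with a fixed threshold, such as at least 50% loss of rod marker signal, and express the extent in each half as a percentage of that half's length. Shift the midpoint by your tracing error to check that the answer holds.
2. Check that the measurements are comparable in dividing line, strain and time point. Boxes measure local severity, which can differ from lesion extent.
3. If the band really is dorsal to the midpoint, the light may arrive differently. Lamp position, reflective surfaces and fish posture all matter, even with the same lamp. Light from above falls mainly on ventral retina, and light from below on dorsal retina, so compare tank arrangements.

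Calculate loss against the same positions in unexposed siblings, because baseline rod density varies by region. Describe your current counts as dorsal or ventral to the nerve. If the full profile still shows dorsal loss, report it with your lighting geometry and use dorsal retina as your readout. If you then need ventral damage, pilot overhead illumination in a few fish.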